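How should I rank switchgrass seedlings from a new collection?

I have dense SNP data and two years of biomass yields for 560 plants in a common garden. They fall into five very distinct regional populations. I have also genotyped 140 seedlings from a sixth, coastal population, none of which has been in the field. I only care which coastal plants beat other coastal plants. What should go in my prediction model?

Start with genomic BLUP whose sole fixed effect is the intercept. Adjust biomass for block and year without centring each population, and fit y = μ + u + e, where Var(u) = Gσ² and G holds genomic relationships among all 700 plants. Order the seedlings by predicted u.

Adding structure covariates is tempting, but it can hurt even coastal-versus-coastal comparisons. Expect a population factor usually to shave several hundredths off your predictive correlation, perhaps because regional differences help estimate allele effects. Principal components mostly do little, yet sometimes lose several tenths, as their slopes are carried unshrunk into unfamiliar material. Be particularly wary if the coastal plants have few ties to the rest after you subtract the leading components from G.

Not every lab finds these penalties, so check yours. Drop one entire garden population, predict it, and calculate the correlation with biomass within it. Do all five for each model, noting mean and worst losses, and change models only for consistent improvement. Random cross-validation conceals the problem because no population is ever new.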